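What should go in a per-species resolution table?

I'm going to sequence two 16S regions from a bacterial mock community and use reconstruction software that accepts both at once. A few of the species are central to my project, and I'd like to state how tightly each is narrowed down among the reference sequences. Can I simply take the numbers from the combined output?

Best answer: Give those species three columns, one for each region alone and one for the combination.

With a two-region mock, the combined reconstruction is less ambiguous on average and matches or improves on each species' weaker region. However, a sizable minority of species, roughly 40%, come out more ambiguous than with their stronger region. A single column conceals that.

You already will have all the reads you need. Run the software twice more, once per region, leaving the reference collection and filtering untouched. Process every output alike by merging groups by species, removing species that total less than 0.1%, and renormalizing. For each species of interest, take the candidates from all its groups and express their weights as fractions p of that species. Enter exp(−Σ p ln p) in the table. This is an effective candidate count, which measures narrowness and not correctness.

Keep the combined candidate list where its value is lowest or tied. Where it loses, keep the better region's list as well, pending independent evidence such as Sanger sequencing. Use the combined run for your community figure and put the three-column table next to it.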